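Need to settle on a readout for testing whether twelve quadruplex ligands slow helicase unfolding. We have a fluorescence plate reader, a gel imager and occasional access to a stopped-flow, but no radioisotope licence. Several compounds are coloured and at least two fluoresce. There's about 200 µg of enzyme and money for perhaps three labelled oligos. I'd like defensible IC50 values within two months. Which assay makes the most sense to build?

I would build a native gel trapping assay with a Cy5-labelled quadruplex. Electrophoresis separates most free compound from the substrate, and measuring a band ratio makes colour and fluorescence much less troublesome.

Buy the quadruplex with the loading tail your helicase needs, plus a labelled strand for an ordinary duplex control, and save the third label. Start with 5 to 10 nM substrate, 50 to 100 mM KCl, 2 mM MgCl2 and a two- to fivefold excess of unlabelled complementary trap. Preincubate substrate with ligand for 15 minutes, add enzyme, then start with 1 mM ATP and trap. Choose a time within the linear phase, stop with EDTA and proteinase K, and load promptly.

Check the pilot gel for slow-running multimers, which can supply duplex even if the monomer stays folded. If they are appreciable, reanneal more dilute or measure loss of the monomer band as a fraction of the whole lane.

Run ten threefold dilutions in three independent experiments at constant DMSO. That is about 30 to 40 mini-gels and, at 20 nM in 10 µL, roughly 10 µg of a 100 kDa enzyme.

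Ligands can slow trapping itself, so include enzyme-free controls and check that doubling the trap leaves the IC50 unchanged. Scan compound-only lanes, and use the duplex to identify general helicase inhibition. IC50 values near the substrate concentration may reflect tight binding and won't rank reliably.

A fluorophore and quencher plate assay is faster for compounds that prove optically clean, and would be a good use of the remaining money. Save the stopped-flow for mechanism on your best two.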